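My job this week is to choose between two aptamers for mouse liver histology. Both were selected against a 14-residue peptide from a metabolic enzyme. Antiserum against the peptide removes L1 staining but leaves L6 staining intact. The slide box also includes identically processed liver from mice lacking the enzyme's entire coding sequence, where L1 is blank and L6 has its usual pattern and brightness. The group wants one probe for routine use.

L6 appears to be off-target, as the block suggests. I would hesitate over that reading if its staining could come from a part of the target peptide that the antibodies leave exposed. Here, though, L6 stains just as strongly in animals that cannot make any part of the enzyme. An exposed epitope on that enzyme cannot explain the signal. Measuring binding to antibody-held peptide would not change my choice, because even a positive result would leave the stain unusable.

I will go ahead with L1, whose signal disappears both with antiserum and with deletion of the gene. To set up the routine protocol, I will stain normal and knockout sections together across a dilution series, image them at fixed settings, and pick the lowest concentration that gives clear staining in normal liver while the knockout stays at background. Each later batch will include a known positive section, a knockout section and a section without aptamer.

I will record L6 as unsuitable under these conditions because its liver staining does not depend on the enzyme.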